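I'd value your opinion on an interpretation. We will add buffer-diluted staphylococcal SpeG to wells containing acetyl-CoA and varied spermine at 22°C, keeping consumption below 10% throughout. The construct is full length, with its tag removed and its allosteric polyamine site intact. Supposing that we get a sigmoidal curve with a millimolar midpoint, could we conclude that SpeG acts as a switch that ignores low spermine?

Substrate depletion can distort the foot of a curve, but your 10% limit takes care of that.

Consider instead that your enzyme will see its regulator only once measurement is under way. A protein still adjusting to a ligand can show an apparent threshold that vanishes when it has had time to settle.

Spermine probably primes SpeG by rearranging a loop and the subunit assembly. Whatever the mechanism, primed enzyme gives a hyperbolic curve, half-saturated around 60–70 µM. Your switch could thus reflect handling, and nobody knows which state prevails in cells.

Before concluding anything, dilute SpeG with spermine present, using 4 mM at 100 µg/mL and 0.4 mM in the 40× working stock. Count the 10 µM carryover, pre-incubate at each test concentration until rates are stable, and initiate with 1 mM final acetyl-CoA. Compare this with your original order under the same conditions, fitting both with the Hill coefficient free and fixed at 1.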